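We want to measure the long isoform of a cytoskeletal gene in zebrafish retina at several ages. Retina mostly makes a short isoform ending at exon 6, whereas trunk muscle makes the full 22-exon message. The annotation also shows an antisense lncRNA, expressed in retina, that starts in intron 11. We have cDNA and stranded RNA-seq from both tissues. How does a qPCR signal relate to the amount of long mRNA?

Put the forward primer upstream of the lncRNA promoter in intron 11. The reason follows from counting templates.

The host promoter makes short mRNA and long mRNA, the latter in amount L. The antisense promoter may also fire in the sense direction, splicing an unannotated first exon onto exons 12–22. Call that RNA's amount N.

Primers across exons 20–21 amplify identical products from both, so they measure L + N. The overestimate is a factor of 1 + N/L, which grows as the long mRNA becomes scarce.

Primers across exons 11–12 bridge the promoter. The short mRNA ends too early to be amplified, the internal RNA lacks exon 11, and antisense RNA lacks this splice junction. This pair therefore measures L, provided no intermediate isoform carries the junction.

Run both assays and calculate Q = E^(Cq of muscle − Cq of retina), where E is each pair's amplification factor per cycle. A much larger distal Q suggests internal initiation.

The precedent is mouse cardiac Trdn, so test your locus. Look for sense coverage resuming in intron 11, and confirm the start by 5′ RACE.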